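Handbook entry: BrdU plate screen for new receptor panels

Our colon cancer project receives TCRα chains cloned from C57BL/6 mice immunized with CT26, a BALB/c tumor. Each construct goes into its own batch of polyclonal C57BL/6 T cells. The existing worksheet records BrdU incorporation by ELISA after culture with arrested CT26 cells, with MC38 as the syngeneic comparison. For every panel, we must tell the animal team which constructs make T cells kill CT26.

The worksheet records DNA synthesis in response to tumor alone, although the animal team needs killers. A T cell can lyse a target that barely drives it to divide, perhaps for lack of costimulation. Filtering on that response may cost around half of the working constructs.

1. **Add a splenocyte plate.** BALB/c spleen supplies CT26's MHC on professional antigen-presenting cells, and C57BL/6 spleen is the control. Arrest both with 25 µg/mL mitomycin C for 45 minutes at 37°C, then wash three times to prevent drug carryover. Seed 300,000 with 100,000 responders in round-bottom wells.
2. **Keep the tumor plate,** because an occasional construct registers only there. Give CT26 and MC38 50 µg/mL for 60 minutes, wash, and seed 50,000 with 100,000 responders in flat-bottom wells. Include responders alone to establish background.
3. **Read BrdU incorporation at 72 hours.** Use 200 µL triplicates and an independent repeat to expose chance positives.
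4. **Score the plates separately,** since their baselines differ. By ANOVA with Tukey's correction, the allogeneic signal must exceed the construct's own backgrounds and the allogeneic signals of untransduced and vector-only cells.
5. **Accept a pass on either plate.** This rule matters most, because demanding agreement would throw away the constructs you just recovered.
6. **Let killing decide,** because spleen may display antigens that CT26 lacks. Mix T cells 2:1 with untreated fluorescent tumor cells, wait 24 hours, and add propidium iodide. Divide dead fluorescent targets by all fluorescent targets. Release constructs that kill CT26 significantly better than control T cells and spare MC38.
7. **Record killing beside both BrdU results.** Killers found only with spleen show what the old worksheet missed. Assay some double failures as well, or all in a small panel, since they may also kill.

The size of the loss is poorly established and may be smaller with a sensitive readout, so rely on step 7 for our own figure.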